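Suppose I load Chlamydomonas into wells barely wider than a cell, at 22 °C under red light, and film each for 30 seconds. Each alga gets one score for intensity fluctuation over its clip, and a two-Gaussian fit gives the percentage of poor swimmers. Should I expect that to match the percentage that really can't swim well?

Best answer: You are inferring a lasting trait from a single summary of a short observation. Wherever individuals move in and out of an inactive state, that summary lumps those caught resting with those that are never active.

Tightly trapped bacteria do alternate in this way. Algal flagella work differently, so for your cells it is only a suspicion. If they also have long lulls, your percentage will be too high, however clean the two peaks look.

Check by separating time spent slow from cells that stay slow. Record for several minutes, and slide a window of about 5 seconds along each trace, dividing its standard deviation by an empty well's. Plot the algae individually. If they visit two levels, put a threshold between those levels and count only cells that stay below it nearly throughout. If each keeps one level, your original scores will do.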